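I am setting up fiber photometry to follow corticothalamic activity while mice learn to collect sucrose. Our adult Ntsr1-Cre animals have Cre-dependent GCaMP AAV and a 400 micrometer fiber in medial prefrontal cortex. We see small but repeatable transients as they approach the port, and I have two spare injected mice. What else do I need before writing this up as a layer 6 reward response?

Identify the cells first, because photometry cannot tell you their layer. Prefrontal Ntsr1-Cre labeling varies between labs. You could be recording sparse layer 5a neurons projecting to accumbens (seen with GN220) or mainly layer 6 corticothalamic neurons (seen with a line listed as GN209). Confirm your line, but check the tissue too, since the founder explanation is untested. Immunostain GCaMP in the spare mice, and later the recorded ones. Counterstain with calbindin and Ctip2, whose bands flank layer 5a, and FoxP2 for layer 6. Count cells, image both accumbens and thalamus, and name the population accordingly.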